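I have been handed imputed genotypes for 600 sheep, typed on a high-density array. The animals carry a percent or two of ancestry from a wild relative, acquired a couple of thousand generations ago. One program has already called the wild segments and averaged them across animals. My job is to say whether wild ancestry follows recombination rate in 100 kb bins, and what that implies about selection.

More sheep cannot restore segments missed in every carrier. With ancestry this old and scarce, I expect programs to agree poorly at 100 kb and well only beyond several megabases, though that boundary needs checking here. Low recombination leaves longer, more detectable segments, which could create a negative correlation resembling beneficial ancestry. I will run additional callers, vary their posterior thresholds, split each map by scale with maximal overlap Haar wavelets, and correlate the maps' coefficients. Only where they agree, and the recombination result survives those changes, will I discuss selection.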